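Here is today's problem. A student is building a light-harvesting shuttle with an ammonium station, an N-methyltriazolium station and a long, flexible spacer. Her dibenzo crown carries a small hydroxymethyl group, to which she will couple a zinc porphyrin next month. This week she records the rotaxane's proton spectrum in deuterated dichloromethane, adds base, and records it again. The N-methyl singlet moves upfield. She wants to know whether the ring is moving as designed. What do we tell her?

We tell her that upfield is just what she should expect, and then we help her finish the routine checks.

Remember when we would predict something else. If a crown carries a porphyrin on a flexible tether, the methyl tends to move downfield on deprotonation, by something like 0.6 ppm. The likely explanation, drawn mainly from calculations, is that the protonated dication folds and lays the porphyrin near the empty triazolium. Shuttling disturbs that arrangement, and the shielding is lost.

Now, what is in her tube? The coupling is next month. Her crown carries only a hydroxymethyl group, which has no aromatic ring current. There is no porphyrin shielding to lose, so ordinary shuttles are the right comparison. The crown arrives, its benzene rings shield the methyl, and the signal goes upfield.

So let's proceed normally. First, she references both spectra in the same way and assigns the signals at each station, using COSY or HSQC wherever they overlap.

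Second, she subtracts each protonated shift from its deprotonated counterpart, so that a positive difference means downfield.

Third, she checks the destination. The triazolium C–H should change by about plus 1.5 ppm, and the methylene beside it by about plus 0.7.

Fourth, she checks the station the ring has left. The methylenes flanking the ammonium should change by about minus 1.2 ppm. Any signal left at the original positions points to incomplete deprotonation.

Finally, she adds acid and checks that the starting spectrum returns.

If all of that agrees, she can report a reversible shuttle, with the methyl as supporting evidence. She needs neither a conformer search nor an extra control compound to answer this question. She should save the spectra, which will make a useful reference once the porphyrin is attached, and carry on with her synthesis.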